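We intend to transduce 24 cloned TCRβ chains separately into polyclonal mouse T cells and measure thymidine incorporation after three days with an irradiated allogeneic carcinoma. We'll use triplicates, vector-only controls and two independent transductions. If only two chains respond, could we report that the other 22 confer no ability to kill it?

Those negatives would rest on a process separate from the one you're claiming, and anything active that skips that process goes unseen. Some amino-acid-activating enzymes look dead in an assay requiring the reverse reaction, probably because they run almost exclusively forwards.

Thymidine reports DNA synthesis, which killing doesn't require, so your 22 might include killers. With TCRα chains, sparse evidence suggests that tumor stimulators miss about half, perhaps through weak costimulation. For β chains, that is a suspicion to test.

Add growth-arrested splenocytes carrying the carcinoma's MHC haplotype, at 300,000 per 100,000 responders, with responder-strain controls. Keep chains that pass either screen, and decide by killing at 2:1 over 24 hours. Your panel is small, so put the double negatives through that assay too before reporting them as non-killers.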